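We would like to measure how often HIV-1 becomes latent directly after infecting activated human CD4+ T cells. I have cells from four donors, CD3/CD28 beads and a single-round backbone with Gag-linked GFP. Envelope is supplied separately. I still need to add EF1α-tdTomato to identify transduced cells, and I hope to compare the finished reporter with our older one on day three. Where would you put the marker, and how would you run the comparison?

Most people would drop the cassette into env, since that gene is dispensable here and nef would survive. But that site is inside the tat/rev intron, and a cassette there can sharply reduce both transcripts. Without enough Tat, transcription is weak. Without enough Rev, the unspliced RNA encoding your GFP is poorly exported. You would score both failures as latency.

1. Place the cassette downstream of the second tat and rev coding exons, near the env/nef junction, and accept losing Nef. This choice matters most. Disable env with its own internal deletion, sparing the splice sites, Rev response element, polypurine tract and 3′ LTR.

2. Transfect the reporter and its unmodified parent side by side. Quantify spliced tat/rev by RT-qPCR, normalized to gag. Then assay tat and rev individually, because a healthy total can conceal low rev even with downstream placement.

3. Infect each donor's cells with a dilution series of each reporter. The active fraction is double-positive cells divided by all tdTomato-positive cells, using the corresponding marker for your older reporter. It climbs with dose, probably because multiple proviruses supply more Tat. Plot it against total infection and compare overlapping ranges by Deming regression, which allows for error in both axes.

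4. Keep sampling beyond day five. Many cells that look latent on day three may simply be slow to turn green.

5. Supply Tat and Rev separately in trans. Tat should raise the active fraction and flatten the dose curve, while Rev mainly restores output after stimulation.

6. Test PMA with ionomycin. A weak response combined with low tat/rev RNA suggests a defective construct. Rescue by an activator plus a histone deacetylase inhibitor does not clear it.

This advice rests on few constructs, and other groups' findings are mixed, so let these controls decide for your backbone. Nef loss may also matter in primary cells. If you need Nef, validate a design that retains it against its parent first.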